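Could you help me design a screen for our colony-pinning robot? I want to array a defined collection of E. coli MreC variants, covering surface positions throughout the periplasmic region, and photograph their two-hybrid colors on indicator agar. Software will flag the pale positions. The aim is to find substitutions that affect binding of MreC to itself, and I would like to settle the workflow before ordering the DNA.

A strongly blue colony carrying full-length MreC fusions can contain a mutation that wipes out the signal of the isolated domain. Your software would pass over that colony, however good the photograph. The most important choice is therefore the DNA order: ask for residues 33–367, lacking both the membrane anchor and any export signal, so that the domain is made in the cytoplasm.

For the array, prepare a T18 and a T25 fusion of every variant. Co-transform matching pairs into BTH101, one pair per well, so that both partners always bear the same change. Pin onto selective LB containing X-gal at 40 µg/mL and IPTG at 100 µM. Reserve positions on each plate for the unmutated domain and for empty vectors, and take the images after overnight growth at 30°C.

Treat the flagged positions as leads. Loss of color could also come from a domain that misfolds or is destroyed in its new compartment. Recover those clones and immunoblot them to identify degradation, remembering that an intact band does not certify the fold.

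Next, move the leads into the complete protein, using a background stripped of native cysteines and given the single interface cysteine L108C. Many mutants lose their phenotype on this transfer, so verify it for each before proceeding. Incubate cells on ice with 200 µM bismaleimidoethane for 15 minutes and stop the reaction with 28 mM β-mercaptoethanol. Measure the share of MreC running as dimer, side by side with the cysteine-only parent. A variant that full-length fusions would overlook can crosslink poorly here, which can reflect either separated subunits or a reshaped complex.

Order the whole collection as anchorless domains, and order full-length L108C versions once the robot has given you your leads.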